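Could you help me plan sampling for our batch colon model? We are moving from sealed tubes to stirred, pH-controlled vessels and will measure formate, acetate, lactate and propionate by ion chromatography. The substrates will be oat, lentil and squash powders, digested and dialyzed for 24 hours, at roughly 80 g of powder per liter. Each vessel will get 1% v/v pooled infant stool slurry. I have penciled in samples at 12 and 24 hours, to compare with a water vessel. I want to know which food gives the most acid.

The most important sample is missing from your schedule, and it is the one taken right after inoculation. Cultures of these concentrated digests often start at different acid levels, even after long dialysis. I suspect the acids come from the food or its digestion, and I would be more surprised if microbes made them in the first minutes. Comparing with water at 12 or 24 hours retains that initial gap.

1. Take the water control through digestion and dialysis, so that it has the same history as the foods.

2. Inoculate one vessel, mix it and withdraw 1 mL before moving to the next. Include the control.

3. Spin each sample at once at 13,000 × g for 5 minutes at 4 °C, and store the supernatant at −80 °C. Treat the later samples the same way.

4. To check the size and source of the gaps, assay a few foods and the control in triplicate as uninoculated digest in medium, immediately after inoculation, at 30 minutes and at 24 hours. Acid present before inoculation cannot be from the stool microbes. A rise over the first half hour means that baselines cannot be allowed to wait.

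5. Calculate ΔC = C(t) − C(0) for each acid in each vessel. My opening move would be to take ΔC(food) − ΔC(control) as the food's effect. Suppose lentil went from 6 to 15 mM while the control went from 1 to 3 mM. The endpoint gap would be 12 mM, but the extra gain would be 7 mM.

6. Keep negative values. With oat flour, formate can begin high and decline while acetate, lactate and propionate climb. Your figures describe production minus consumption.

Compare the three foods on net change and show their baselines. If a vessel's first sample is lost, report its concentrations and leave it out of the production ranking.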